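About six seconds can separate the drug precursor taxadiene from a native leaf compound on a gas chromatography column. They also share their main ions. When an added enzyme increases the native compound, the merged peak swells, and the engineered plant seems to be making more product.

On a native gel, green-tagged SOD1 enzyme travels almost alongside the mouse cell's own SOD1 despite its extra mass, and is credited with its neighbour's activity. Each instrument collapses distinct molecules onto nearly one value, which is then labelled as the molecule being sought.

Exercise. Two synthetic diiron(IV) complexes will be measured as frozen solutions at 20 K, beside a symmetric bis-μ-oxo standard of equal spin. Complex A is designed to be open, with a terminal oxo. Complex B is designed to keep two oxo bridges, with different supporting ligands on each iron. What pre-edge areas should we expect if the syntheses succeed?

Solution. Predicting "A strong, B weak" presumes that each structure owns a separate stretch of the scale, yet different causes can yield equal signals. B's mismatched ligands may pull the bridges towards one iron. It could then resemble A as the leaf compound resembles taxadiene, and a successful synthesis would be rejected as having opened.

Expect A to be intense, and allow that B may be too. Distortion can lift a closed core's computed area some fourfold, although the size must be recalculated for these ligands. Verify the products by EXAFS, looking for Fe–Fe of roughly 3.2 Å or longer in A and 2.8–3.0 Å in B. Add Mössbauer spectra, where an intense but closed B should show two markedly different irons.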